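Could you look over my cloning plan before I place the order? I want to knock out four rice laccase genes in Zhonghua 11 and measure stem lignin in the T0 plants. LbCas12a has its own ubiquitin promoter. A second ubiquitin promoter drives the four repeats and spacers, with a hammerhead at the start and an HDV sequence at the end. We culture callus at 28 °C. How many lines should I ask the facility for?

Change the guide cassette before booking any lines. Cas12a can process your array, but in stable rice that layout is likely to make only a minority of plants biallelic at all four genes, despite the strong promoter.

Keep your two promoters, and give each of the four crRNAs its own upstream hammerhead and downstream HDV ribozyme. Assemble those units in tandem by Golden Gate. This combination can bring biallelic editing close to complete. Do not then merge the guides into the nuclease transcript, because individual ribozymes alone are not enough.

Reports from different labs are mixed, and this advice comes from few guide sets at 32 °C, so check it at your 28 °C. Request at least 30 independent lines, ideally with another 30 carrying your original layout and the same spacers. Use amplicon sequencing to call each site wild type, monoallelic, biallelic or chimeric, and choose the design with the larger fraction f biallelic at all four. For future batches, ln(0.05)/ln(1-f) lines, rounded up, gives you a 95% chance of at least one such plant.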